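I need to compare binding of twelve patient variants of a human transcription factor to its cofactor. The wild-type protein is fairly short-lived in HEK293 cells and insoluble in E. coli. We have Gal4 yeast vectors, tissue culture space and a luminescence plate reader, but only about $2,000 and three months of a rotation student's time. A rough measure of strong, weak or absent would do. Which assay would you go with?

I'd use a luminescent co-IP (LUMIER) in HEK293 cells. It detects scarce protein, and dividing bound signal by input helps separate poor binding from instability.

Fuse the variants to NanoLuc, cotransfect with FLAG-tagged cofactor in 24-well plates, and lyse after 24 to 48 hours. Capture on anti-FLAG beads, wash quickly and read. Run three independent transfections with wild-type and no-cofactor controls, adjusting DNA to get similar inputs. With PEI and homemade mutants, this should fit your budget.

Pilot wild type first, aiming for tenfold over background. Then call above roughly 50% of wild type strong, background absent, and anything between weak.

If the pilot fails, use Gal4 two-hybrid with a 3-AT series and expression blots. Make the transcription factor the prey, and check the cofactor bait for autoactivation.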